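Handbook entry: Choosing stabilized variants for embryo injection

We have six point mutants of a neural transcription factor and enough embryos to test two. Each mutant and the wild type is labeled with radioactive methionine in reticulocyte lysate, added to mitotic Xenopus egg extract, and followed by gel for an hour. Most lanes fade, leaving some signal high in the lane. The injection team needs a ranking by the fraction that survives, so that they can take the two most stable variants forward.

Before ranking, compare each translation with a dephosphorylated portion of itself. Lysate kinases can phosphorylate the protein as it is made. If moderate phosphorylation triggers destruction but hyperphosphorylation protects, that head start lets extra molecules escape. A mutant could then rank first merely because the lysate modifies it more. The evidence comes from one muscle transcription factor, with protection unproven in cells, so measure the effect for each variant.

1. During translation, equilibrate desalting spin columns (about 6 kDa cutoff) in 20 mM Tris-HCl, pH 7.5, so they are ready.
2. Split each reaction, leaving one portion untreated as the reference.
3. Incubate another with alkaline phosphatase on agarose beads for 30 minutes at 37°C, using enough to collapse the protein to its fastest band. Soluble enzyme would carry over and disturb the extract. Include a plain-bead mock to reveal heating or adsorption effects.
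4. Spin every portion through a column to remove beads and free label. Kinases remain, so keep the lysate fraction constant.
5. Add 2 µL of each, with similar radioactivity, to 18 µL of one extract at 25°C. Take 2 µL samples from zero to 60 minutes. Include interphase and proteasome-inhibited controls to establish that loss is mitotic proteolysis.
6. Run the inputs side by side. Treat immunoprecipitated protein with lambda phosphatase to confirm that the shifts are phosphorylation.
7. Divide the summed signal of all forms by that sum at time zero, so that shifting is not counted as loss. Compare final levels as well as rates.
8. Repeat across extracts with one lysate lot and fixed calcium and EGTA, since all of these affect degradation.

If treated protein reaches the top band later and disappears more completely, rank all variants using treated material. If the preparations agree throughout, drop the treatment and use the original ranking.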